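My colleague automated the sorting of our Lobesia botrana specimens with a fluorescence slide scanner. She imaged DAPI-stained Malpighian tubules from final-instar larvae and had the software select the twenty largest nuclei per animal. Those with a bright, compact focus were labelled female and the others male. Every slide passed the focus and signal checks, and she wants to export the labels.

Treating a sharp, focus-free image as male fails here, because females can look the same. Their W chromatin body is distinct in third instars but becomes minute or invisible in large fifth-instar nuclei, exactly those her software selects. Image quality checks cannot catch this. She should keep consistent positives as female, relabel the negatives as undetermined, and resolve them by testes or ovaries if the carcasses were preserved. For the next run, she should scan third instars, including independently sexed larvae of that stage as controls.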